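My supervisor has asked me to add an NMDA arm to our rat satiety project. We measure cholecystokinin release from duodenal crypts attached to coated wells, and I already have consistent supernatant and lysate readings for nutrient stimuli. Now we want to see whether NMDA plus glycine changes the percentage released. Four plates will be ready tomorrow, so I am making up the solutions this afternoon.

I am tempted to leave out magnesium to unblock the receptors, but that can rapidly loosen established crypts, even with calcium present. GLUTag cells tolerating it is no reassurance, and lost lysate could look like increased secretion. I will keep 1.2 mM Mg²⁺ in my washes and stimulations. Because the evidence is thin, I will also run spare wells through the complete procedure at 1.2, 0.6, 0.3 and 0.1 mM, counting the same fields before and afterwards. I will stimulate with less only if attachment, LDH leakage and control secretion match those at 1.2 mM.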